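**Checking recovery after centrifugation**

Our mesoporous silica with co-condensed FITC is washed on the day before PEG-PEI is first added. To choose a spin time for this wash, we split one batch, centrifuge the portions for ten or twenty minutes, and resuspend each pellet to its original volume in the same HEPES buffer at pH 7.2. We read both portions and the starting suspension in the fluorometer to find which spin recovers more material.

Adsorbed PEG-PEI can dim fluorescein and distort comparisons with bare silica. These portions have not yet met the polymer and share one batch and buffer, so compare their signals directly.

1. Disperse each sample fully, because settling makes readings unreliable.
2. Use one gain and dilution within the linear range, so that signal tracks concentration.
3. Calculate recovery as (portion − blank)/(starting suspension − blank), since the buffer contributes background.
4. Choose the spin with higher recovery, provided that its pellet redisperses well, because clumps coat unevenly.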